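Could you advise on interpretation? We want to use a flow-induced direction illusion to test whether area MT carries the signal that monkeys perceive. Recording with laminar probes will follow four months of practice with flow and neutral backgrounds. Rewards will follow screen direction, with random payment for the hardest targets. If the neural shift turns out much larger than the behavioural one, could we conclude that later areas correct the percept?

Your benchmark for perception is a report shaped by months of feedback that disagrees with perception. Given that long, a learner finds out how to give the profitable answer whatever it experiences.

Random payment protects less than it seems to. Among the targets you still score, flow makes mistakes pile up on one side, and a separate criterion for each background wins those rewards back. The behavioural shift will then understate the illusion. MT could match the percept perfectly and still show your mismatch, so you could end up describing a trained response strategy as a stage of visual processing.

Change the rule before flow practice begins, because a later fit cannot tell established compensation from perception. Get neutral performance stable and unbiased, and keep those trials interleaved to define zero. Model the choices with a perceptual shift for each flow context plus one decision bias across contexts, starting from priors based on other animals and updating every trial. Support for this comes from simulations and very limited animal work, so first confirm that your code recovers known biases from simulated learners. Then reward each choice according to which side of the current estimated shift the target lies on, keeping decision bias out of that boundary.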